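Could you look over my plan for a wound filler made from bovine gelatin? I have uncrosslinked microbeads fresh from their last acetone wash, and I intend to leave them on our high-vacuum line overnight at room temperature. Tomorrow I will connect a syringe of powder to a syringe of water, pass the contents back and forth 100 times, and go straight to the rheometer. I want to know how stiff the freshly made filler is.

Air-dry the beads instead, spread thinly for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm stable mass and seal them with no vacuum finish. High vacuum slows wetting even without heat, and shear bonds only hydrated surfaces, so your filler could seem misleadingly soft. Give any powder already vacuum-dried 60 minutes in water before mixing.

This advice rests on one porcine gelatin, so check yours. A 20 µL droplet should sink in within about a second. If it lingers and soaking raises the modulus, hydration was limiting.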